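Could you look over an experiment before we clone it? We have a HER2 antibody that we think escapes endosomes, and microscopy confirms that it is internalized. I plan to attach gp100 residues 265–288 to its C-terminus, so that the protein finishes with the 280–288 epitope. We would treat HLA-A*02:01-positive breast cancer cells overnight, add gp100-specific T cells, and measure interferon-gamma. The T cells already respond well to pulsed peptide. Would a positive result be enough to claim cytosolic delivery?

It would not, because a fusion ending at the epitope's anchor can load surface MHC-I from outside. Extend yours to about residue 301–304. Those 13–16 native residues block external loading and make presentation depend on proteasomal cleavage. Avoid tails under seven residues, which may never be presented. These lengths come from a different epitope, so screen several at 0.2–1 µM, comparing 3 hours at 4 °C with 18 hours at 37 °C. Take the strongest fusion that activates T cells only after warm incubation, and confirm that an escape-deficient version gives background.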